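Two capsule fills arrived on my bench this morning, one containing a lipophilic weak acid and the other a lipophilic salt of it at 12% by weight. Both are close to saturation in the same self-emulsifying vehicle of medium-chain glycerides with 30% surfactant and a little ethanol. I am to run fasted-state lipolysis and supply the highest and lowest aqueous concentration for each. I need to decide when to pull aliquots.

For the free acid, the two aliquots that matter are the one just before enzyme and the one about 5 minutes after. The first should be high because finely dispersed droplets survive centrifugation. The second should catch the temporary loss into dense oil and precipitate. Waiting until the end would let drug return and disguise that low point.

I cannot assume the same for the salt. At roughly 10% by weight or more, lipophilic salts can separate as dense oil during dispersion, and that oil may later give precipitate. Since the evidence covers only one drug family, I will pilot both fills at their real loadings, sampling during dispersion and at 5, 10, 15, 30 and 60 minutes, and take each fill's own extremes.

I will inhibit lipase as each digest aliquot is drawn, spin at 9,800 g and 37 °C for 15 minutes, and sample well above the settled oil. Uncentrifuged aliquots will show how near each high comes to its total. As the loadings differ, I will compare the fills by absolute concentration.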